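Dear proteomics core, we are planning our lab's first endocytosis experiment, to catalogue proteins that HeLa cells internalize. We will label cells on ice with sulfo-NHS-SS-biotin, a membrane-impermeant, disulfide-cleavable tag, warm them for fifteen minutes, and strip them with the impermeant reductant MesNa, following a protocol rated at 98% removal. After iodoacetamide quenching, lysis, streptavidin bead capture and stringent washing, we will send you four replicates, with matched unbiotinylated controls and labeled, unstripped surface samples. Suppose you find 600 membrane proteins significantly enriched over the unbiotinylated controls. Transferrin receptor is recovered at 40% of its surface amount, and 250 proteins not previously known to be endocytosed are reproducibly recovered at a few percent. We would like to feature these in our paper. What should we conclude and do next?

The claim at stake is that 250 proteins survived stripping because they were inside the cell. It holds only if a protein that never left the surface would look different.

Nonspecific bead binding and naturally biotinylated proteins are poor explanations, since both also occur in the unbiotinylated controls. A general failure of uptake or stripping is unlikely to explain transferrin receptor at 40% alongside many proteins at a few percent. Random noise does not fit reproducible recovery across four replicates.

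Incomplete stripping fits all of the observations on the candidates. At 98% removal, a protein that is never internalized retains about 2% of its surface label. That residue is real biotin, so it survives stringent washing, appears in every replicate and is significantly enriched over cells that received none. A few percent is just what it would produce, although results differ between labs, and some find almost no residual label.

Subtracting 2% would not settle the matter. The rating is an overall figure, and cleavage plausibly varies between proteins, because tags sheltered by folding, glycans or attachment to the dish may be less accessible to MesNa. A protein stripped at 95% would appear to be internalized at well above the nominal background. The unstripped samples give the starting amount but cannot measure this resistance, and transferrin receptor validates only a much larger signal. Conversely, slow uptake or fast recycling could truly leave a few percent inside, so the candidates are not disproved. Separating the cases requires each protein's own residue in the absence of uptake.

The data support transferrin receptor internalization with good confidence, but the 250 should not be featured yet, and there is a substantial risk that many are surface residue. Nor should all 600 be called endocytosed. Repeat the experiment with a matched arm that is labeled, kept on ice, and then stripped and processed alongside the warmed cells, again in four replicates. Catalogue only proteins significantly enriched in warmed over cold stripped samples, reporting the difference as a fraction of their surface amount. Candidates that pass that comparison belong in the paper.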